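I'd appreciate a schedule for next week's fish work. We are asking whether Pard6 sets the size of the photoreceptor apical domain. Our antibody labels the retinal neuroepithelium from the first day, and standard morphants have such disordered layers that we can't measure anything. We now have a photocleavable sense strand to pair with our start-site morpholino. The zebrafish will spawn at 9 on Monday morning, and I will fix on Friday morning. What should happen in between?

Plan your main irradiation for Tuesday at 3 pm, which is 30 hours post fertilization. Photoreceptors begin differentiating around 1 pm on Wednesday, and you want about 22 hours for the morpholino to bind and existing Pard6 to run down. Wednesday morning seems the natural choice, but would probably show little effect.

On Monday, inject morpholino annealed about 1:1 with the sense strand. Irradiate a few embryos at 2 pm to confirm that you can reproduce the standard knockdown, trying exposures up to about 20 minutes.

Bracket the main group with others at 24, 36 and 42 hours, because the best interval is only roughly known. Fix some of each at 52 hours and stain for Pard6. Leave injected siblings unirradiated until Friday to detect leakage.

In Friday's samples, count differentiated photoreceptors first, since rod losses can be substantial. Then measure to the inner segment tip from both the outer limiting membrane and the outer plexiform layer, and divide the first distance by the second. For future runs, use the latest irradiation that clearly lowers this fraction while preserving the layers.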